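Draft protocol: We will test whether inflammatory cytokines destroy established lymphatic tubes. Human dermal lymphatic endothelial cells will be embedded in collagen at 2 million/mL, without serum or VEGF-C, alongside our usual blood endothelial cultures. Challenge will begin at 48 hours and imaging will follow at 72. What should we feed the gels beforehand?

Comments: A new subject is joining an established assay, whose defaults may lie far from its needs and suppress its performance. Soil bacteria screened on one carbon source can look unable to make iron-binding molecules that they produce abundantly on another.

Here the tempting default is the blood cultures' IL-3, SCF, SDF-1α, FGF-2 and insulin. Alone, these give lymphatic cords that appear to disintegrate unprovoked, which could pass for cytokine damage. Four added drugs yield open networks over 48–72 hours.

1. From the first feed, supplement those factors with forskolin, SB239063 and tubacin at 10 µM each, plus 100 µM IBMX.
2. Renew everything at challenge, keeping unchallenged controls.
3. Because the drugs may mask responses, also withdraw them at 48 hours from some challenged and unchallenged gels.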